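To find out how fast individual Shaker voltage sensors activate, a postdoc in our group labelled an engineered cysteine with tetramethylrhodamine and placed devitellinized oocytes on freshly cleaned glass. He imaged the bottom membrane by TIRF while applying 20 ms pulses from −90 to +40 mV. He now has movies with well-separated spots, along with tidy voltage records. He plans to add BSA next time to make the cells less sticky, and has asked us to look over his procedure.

The recordings need repeating on a surface that props the membrane away from the glass. A peeled oocyte seals to a clean coverslip, leaving a high resistance in series with the very channels being watched. Their activation looks slow, and a 20 ms pulse may end before they experience +40 mV.

Cable theory puts the time constant near ρCa²/(6h), where ρ is solution resistivity, C is specific capacitance, a is contact radius and h is cleft height. Typical oocyte values give roughly 10 ms for a 5 nm cleft, before allowing for folding. A tenfold improvement takes about 50 nm, which still lies inside the evanescent field. BSA contributes just a few nanometres, however well it prevents sticking. Long-chain polyethylenimine (PEI), despite its positive charge, provides a usable saline-filled support.

He should begin with piranha cleaning, pouring three parts 30% hydrogen peroxide slowly into seven parts concentrated sulfuric acid. Only trained, protected staff should do this, in a fume hood, away from organics and without ever closing the container. The slips then get abundant water rinses and stay submerged until needed, when one is dried under nitrogen and given a cured silicone chamber.

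Next comes a 30-minute soak in 750 kDa PEI at about 8.6 mg/mL in saline (96 mM NaCl, 2 mM KCl, 1 mM MgCl₂, 1.8 mM CaCl₂ and 20 mM HEPES, pH 7.4). He should wash extensively with saline, leave the chamber full, and introduce an oocyte peeled after hypertonic shrinking.

Finally, he should compare di-8-ANEPPS step responses from the bottom membrane on PEI and plain glass, modifying the coat or lessening the contact until charging outpaces activation severalfold. Individual fluorophores must still show up, and their mean trace must reproduce the macroscopic one. Because this surface has not been shown to allow submillisecond control, Shaker's quickest movements need confirming with cut-open voltage-clamp fluorimetry.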